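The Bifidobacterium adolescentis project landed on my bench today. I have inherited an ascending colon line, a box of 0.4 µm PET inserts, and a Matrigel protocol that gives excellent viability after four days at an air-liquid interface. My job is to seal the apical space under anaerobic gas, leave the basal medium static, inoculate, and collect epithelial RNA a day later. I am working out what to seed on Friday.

The natural move is to use that box, given how well the cells do in air. But with an anaerobic interface plus bacteria, I could have little epithelium left to extract. Merely swapping to 8 µm pores would leave me without confluence. So I will chemically anchor collagen I to 8 µm PET, dry it into a thin film, and put the Matrigel over that. Experience with this support is still slim, so Friday becomes a pilot against the boxed inserts, judged by edge-to-edge imaging after the full day with bacteria.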